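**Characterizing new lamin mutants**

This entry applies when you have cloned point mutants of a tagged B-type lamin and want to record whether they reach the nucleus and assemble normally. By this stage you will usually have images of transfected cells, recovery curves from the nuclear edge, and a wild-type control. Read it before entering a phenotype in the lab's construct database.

1. Pair every construct, including wild type, with a CaaX cysteine-to-serine version. This prevents farnesyl anchoring, which can make defective lamins look normal in both images and recovery curves.
2. Compare mutants with wild type within each background, matching cell line, expression and compartment, because anchor loss itself weakens rim targeting.
3. Flag defects appearing only without farnesylation, since they suggest compensation by the anchor.
4. Enter "no defect detected" only after testing both backgrounds. Evidence on masking is scarce, so each mutant needs its own check.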